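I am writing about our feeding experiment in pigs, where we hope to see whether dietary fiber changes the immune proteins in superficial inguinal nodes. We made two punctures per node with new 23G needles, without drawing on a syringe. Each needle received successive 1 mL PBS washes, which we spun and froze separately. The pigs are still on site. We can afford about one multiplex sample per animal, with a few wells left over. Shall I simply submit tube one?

Plan on submitting the first wash from puncture two. With microliters diluted roughly a hundredfold, getting enough material matters most, and the cleaner-looking initial puncture tends to give thinner, less consistent profiles. This is weakly established even in people, so check abundance and between-animal agreement for both punctures in a few pigs.

Keep reddish samples. For a subset of animals, fill a 23G needle with their own blood, wash with 1 mL of PBS, and process identically. If many aspirate proteins are undetectable in these controls, blood carryover is unlikely to explain them.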